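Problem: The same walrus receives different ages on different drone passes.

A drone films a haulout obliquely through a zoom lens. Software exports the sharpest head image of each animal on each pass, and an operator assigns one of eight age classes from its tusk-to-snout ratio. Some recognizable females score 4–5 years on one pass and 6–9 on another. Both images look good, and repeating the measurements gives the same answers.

Likely cause: The tusk is tilted in at least one export. Sharpness says nothing about alignment, and apparent length equals true length times the cosine of the tilt out of the image plane. Averaging passes retains some of this shortening, so ages still run young.

Remedy: Treat each export as a bookmark. Review the surrounding video and measure where the tusk stands most nearly perpendicular to the camera's line of sight. Do this for all sampled animals, since two agreeing images can both be foreshortened.

Verification: Score a subsample from both exports and selected frames. By original class, report the share that moved and the average signed movement with a bootstrap interval. Combine classes that prove unstable. As a loose guide with limited evidence behind it, expect about one fine assignment in three to move.

If the video was discarded: Collapse the results to 0–2, 3–5 and 6+ years, where only a few percent of assignments are likely to depend on the frame. Note that some adults probably remain in the middle group.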